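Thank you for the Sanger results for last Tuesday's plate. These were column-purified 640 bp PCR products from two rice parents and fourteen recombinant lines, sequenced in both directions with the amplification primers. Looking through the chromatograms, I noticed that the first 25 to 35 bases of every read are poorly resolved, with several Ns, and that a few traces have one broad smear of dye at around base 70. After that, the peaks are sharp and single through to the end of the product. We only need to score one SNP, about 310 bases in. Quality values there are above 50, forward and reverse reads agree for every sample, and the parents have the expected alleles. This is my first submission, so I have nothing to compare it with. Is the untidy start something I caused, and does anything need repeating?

You didn't cause it, and nothing needs repeating. The first 25 to 35 bases are poorly resolved in almost every Sanger read, because the shortest fragments don't separate cleanly in the capillary.

The smear near base 70 is a dye blob, made of unincorporated dye terminators left over after the facility cleans up the sequencing reaction. These are common and only obscure the few bases underneath them.

Your SNP sits in the best part of the read from both directions. A quality value above 50 means an estimated error probability below 1 in 100,000, and with both strands agreeing and the parents as expected, you can score all fourteen lines with confidence.

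Trim the untidy starts before aligning, and ignore any apparent variants under the blobs, where the opposite read will give you the right sequence. Keep the original .ab1 files with your genotype calls. For future targets, place the primers at least 100 bases from anything you need to score, and prepare the samples just as you did this time.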